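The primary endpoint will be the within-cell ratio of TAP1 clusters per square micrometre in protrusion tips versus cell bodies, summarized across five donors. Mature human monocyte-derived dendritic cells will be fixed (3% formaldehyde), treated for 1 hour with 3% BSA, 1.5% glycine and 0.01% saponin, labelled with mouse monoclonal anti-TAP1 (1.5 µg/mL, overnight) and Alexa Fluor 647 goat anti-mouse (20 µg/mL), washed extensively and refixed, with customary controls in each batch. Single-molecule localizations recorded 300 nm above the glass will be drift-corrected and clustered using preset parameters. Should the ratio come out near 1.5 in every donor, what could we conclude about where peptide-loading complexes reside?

TAP1 marks peptide-loading complexes in endoplasmic reticulum membrane, and localization microscopy counts resolvable groups of labelled molecules within an optical section. Repeated blinking can make one molecule appear as a cluster, but tips and bodies share the same labelling and analysis, so this should largely cancel in the within-cell ratio.

A ratio near 1.5 in all five donors would show that TAP1-containing sites extend into protrusion tips and are about 50% denser there, per imaged area at this height, than in cell bodies. That enrichment could reflect either more reticulum in the section or more sites per unit of membrane. The much larger cell body could still hold most of the complexes.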